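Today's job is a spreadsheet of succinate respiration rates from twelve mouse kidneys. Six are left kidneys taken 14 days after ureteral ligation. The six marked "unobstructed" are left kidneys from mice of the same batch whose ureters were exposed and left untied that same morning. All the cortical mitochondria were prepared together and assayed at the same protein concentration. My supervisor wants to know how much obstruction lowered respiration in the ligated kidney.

I first check where "unobstructed" came from. Had these been the ligated animals' other kidneys, extra filtration and circulating injury signals could have impaired them too, hiding part of the loss. But they came from separate mice given time-matched sham surgery, with no obstruction on either side, so the ordinary comparison is right.

I will subtract the control mean from the ligated mean and calculate a Welch 95% confidence interval, with six independent animals per group. I will report that as the effect of obstruction, also expressed as a percentage of the control mean.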